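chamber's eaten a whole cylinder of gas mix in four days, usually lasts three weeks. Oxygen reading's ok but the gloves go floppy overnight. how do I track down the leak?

Check the gloves and cuffs first, as they're the commonest leak sites. Positive pressure and the catalyst can keep oxygen low despite a sizeable leak.

Move precious cultures into jars, then inflate the chamber until the gloves stand out, staying within its pressure limit. Brush soapy water over the fingertips, finger webs and cuff rings. Continue around the airlock door seals, cable glands, relief valve and any vinyl seams or zip. If your mix contains hydrogen, a handheld combustible gas sniffer is quicker. Keep the room ventilated and flames away.

If nothing shows, shut off the supply and time how quickly the gloves sag, then repeat with each glove port capped or tied off. Next, test with the inner airlock door open and the outer shut. Faster sagging points to the outer seal or airlock valves. Top up any liquid pressure relief trap too, since a dry one vents continuously.

Check the supply separately, especially if this began with a cylinder change. Close the chamber inlet, pressurise the line, shut the cylinder and watch the gauge for 30 minutes. A drop means a regulator or line leak.

Replace damaged gloves, clean and reseat seals, and patch vinyl, then repeat the overnight test. If it still sags, ask for a service check of the solenoid valves.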